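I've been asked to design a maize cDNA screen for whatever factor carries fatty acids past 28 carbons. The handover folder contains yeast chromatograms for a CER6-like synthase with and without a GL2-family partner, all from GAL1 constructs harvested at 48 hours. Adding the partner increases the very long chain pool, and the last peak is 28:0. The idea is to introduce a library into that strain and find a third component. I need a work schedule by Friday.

The screen assumes that these two proteins cannot get past 28 carbons. All I actually know is that they didn't under one regime. Maize pairs can stall there with galactose induction and reach 30:0 with constitutive expression, so I could spend months hunting a component that was never missing.

My first job is therefore recloning both genes behind GPD on high-copy plasmids. I'll use a wild-type diploid, selective glucose, 30°C and a 72-hour harvest. Simply leaving the old cultures longer won't settle it, because I don't know whether promoter, sugar or time matters. An elongase deletion haploid is tempting for its background, but it could hide extension too.

I need empty vector, each gene separately and standards showing that faint 30:0 is visible. I'll tabulate length apart from amount and repeat in a second diploid.

If 30:0 appears only with the pair, this step needs no third maize protein in yeast, though I'd still want plant evidence. If it never appears, screening becomes more reasonable, with the ceiling recorded as specific to the conditions tested.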